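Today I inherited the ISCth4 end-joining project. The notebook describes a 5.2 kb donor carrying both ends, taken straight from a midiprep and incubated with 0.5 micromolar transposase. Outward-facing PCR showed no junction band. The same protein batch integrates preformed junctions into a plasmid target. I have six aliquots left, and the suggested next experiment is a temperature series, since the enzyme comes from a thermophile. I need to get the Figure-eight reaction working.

Before trying heat, I should change the DNA. Midiprep plasmid is mainly supercoiled, which suits ISCth4 as an integration target but can leave end joining undetectable. The blank lane therefore says little about the protein.

I will open the backbone with a single cutter, keep both ends and flanks whole, and only then add transposase. Digesting the old reactions would achieve nothing if no joining occurred. An equal portion of uncut donor goes alongside, to be cut after stopping. The effect is only sparsely documented, so this pair will test it for my construct.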